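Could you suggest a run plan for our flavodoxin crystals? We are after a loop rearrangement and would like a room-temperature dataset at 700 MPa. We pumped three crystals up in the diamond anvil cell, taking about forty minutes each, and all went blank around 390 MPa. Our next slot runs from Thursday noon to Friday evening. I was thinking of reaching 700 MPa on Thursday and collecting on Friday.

Spend Thursday night at about 260 MPa instead, two-thirds of where your patterns disappear. Going straight up probably scrambles the lattice into a mixture of conformers, and sitting at 700 MPa may never undo that. Load a fresh crystal, make sure its volume is still dropping linearly at 260 MPa, and give it 12–16 hours. Keep it even if it looks weaker. On Friday, remeasure the pressure, step up and collect once the cell is steady. There is little precedent for this, so take test images as you climb.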